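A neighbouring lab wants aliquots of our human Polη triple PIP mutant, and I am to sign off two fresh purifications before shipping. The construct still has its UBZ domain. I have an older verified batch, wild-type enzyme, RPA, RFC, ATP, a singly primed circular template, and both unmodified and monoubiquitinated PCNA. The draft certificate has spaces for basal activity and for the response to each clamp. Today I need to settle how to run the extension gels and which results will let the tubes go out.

What stands out is that RFC will load clamps onto this template whether or not my polymerase can bind them. A loaded clamp seems to make the primer end harder to reach. PIP1 and PIP3 normally overcome that, and the UBZ only stimulates if some PIP box remains. I should therefore expect both clamps to reduce extension. Writing "no response" or "partial recovery with ubiquitin" on the certificate would condemn correct protein.

1. I will confirm from the construct record that all three boxes are disabled. A remaining PIP2 would predict a decrease with PCNA but slight stimulation with monoubiquitinated PCNA.
2. I will use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with ATP, dNTPs, 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C.
3. Every preparation gets a no-PCNA lane and a lane for each clamp. The no-PCNA signal must be unsaturated but strong enough to show a drop.
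4. I will measure the fraction of primers extended beyond a fixed length, then divide each clamp value by its own no-PCNA value.
5. I will judge catalysis only from the no-PCNA lanes, against the verified batch. Wild-type ratios above one will confirm loading.
6. A purification ships if basal activity is normal and both ratios are below one. Equal lanes send me to check loading and saturation. Stimulation suggests swapped tubes or a contaminating polymerase.
7. I will also omit RFC to see whether the decrease depends on loading.

The obstruction is inferred and the evidence is thin and qualitative, so numerical limits must come from replicates of verified material. I will note on the certificate that other protein ratios or linear templates may behave differently, and that the result does not predict behaviour in cells.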